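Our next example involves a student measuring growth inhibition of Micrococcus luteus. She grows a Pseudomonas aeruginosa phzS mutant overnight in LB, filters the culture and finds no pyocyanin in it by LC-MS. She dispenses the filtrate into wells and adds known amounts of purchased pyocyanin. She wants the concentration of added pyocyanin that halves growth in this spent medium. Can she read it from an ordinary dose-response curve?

Such mutant filtrates can be nearly devoid of 5MPCA, the pyocyanin precursor you would expect to accumulate. Reports conflict, so anyone needing that precursor should check by LC-MS. To obtain it, you would grow E. coli expressing phzA-G, phzM and late-frameshifted phzS at 30 °C under selection, then strengthen the filtrate's activity with 5 mM dithiothreitol.

But her test compound comes from a bottle, and the mutant supplies only the background. She can proceed as usual: normalize growth to filtrate plus solvent, fit the curve, and read off the concentration giving half that growth.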